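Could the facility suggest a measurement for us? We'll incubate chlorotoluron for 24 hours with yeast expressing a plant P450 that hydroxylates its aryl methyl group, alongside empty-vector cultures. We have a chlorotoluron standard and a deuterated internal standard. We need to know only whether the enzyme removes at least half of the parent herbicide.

A long incubation can carry an initial product onward, so its peak may understate the reaction. Primary alcohols are vulnerable: in CYP81 yeast, pinoxaden ends up as the acid, and a search for its alcohol suggests no activity.

Some of your alcohol might go the same way. However, you are asking how much parent remains, and a molecule has left that pool whether it finishes as alcohol, aldehyde or acid.

We suggest an ordinary targeted assay for chlorotoluron alone. Send triplicate whole-culture extracts from 0 and 24 hours, with internal standard added before extraction. We'll report the percentage lost, corrected for loss in the empty-vector cultures.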